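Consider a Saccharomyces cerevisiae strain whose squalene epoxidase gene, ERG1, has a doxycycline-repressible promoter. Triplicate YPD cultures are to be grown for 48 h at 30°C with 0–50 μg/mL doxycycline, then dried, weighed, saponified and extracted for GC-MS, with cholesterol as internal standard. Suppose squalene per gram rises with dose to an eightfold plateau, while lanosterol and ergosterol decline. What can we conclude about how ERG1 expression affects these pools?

I start from where the enzyme sits. Erg1 converts squalene to 2,3-oxidosqualene, which is cyclised to lanosterol and eventually becomes ergosterol. Restricting that step should make squalene accumulate and deplete the later pools. Yeast can store surplus squalene in lipid droplets, and sterol shortage tends to stimulate the upstream pathway, so an eightfold rise seems reasonable to me.

Could doxycycline be doing this independently of the engineered promoter? It can interfere with mitochondrial translation, which might indirectly affect sterol metabolism. To change my reading, though, it would have to produce a severalfold, dose-dependent backup at precisely the step placed under its control. At these concentrations it generally has little effect on yeast growth or gene expression, and a general metabolic slowdown would not readily raise squalene while lowering the sterols just beyond it. The parental strain given 50 μg/mL would measure any contribution, but I expect it to be small.

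I also wonder whether expressing the results per gram could mislead if repression slows growth and alters cell composition. That might shift the values modestly, but a change in the denominator would move all three compounds together, whereas they move in opposite directions. The same reasoning applies to general extraction losses, which the cholesterol standard largely corrects anyway.

I would conclude that lowering ERG1 expression makes squalene epoxidation limiting, raising squalene up to about eightfold and reducing lanosterol and ergosterol. Because the samples are saponified, the sterol figures represent free and esterified forms together at 48 h. The plateau most likely marks the promoter approaching maximal repression, although it need not mean that Erg1 activity is zero. The direction of the effect is clear, and I would only need transcript or protein measurements to express it per unit of ERG1 expression.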